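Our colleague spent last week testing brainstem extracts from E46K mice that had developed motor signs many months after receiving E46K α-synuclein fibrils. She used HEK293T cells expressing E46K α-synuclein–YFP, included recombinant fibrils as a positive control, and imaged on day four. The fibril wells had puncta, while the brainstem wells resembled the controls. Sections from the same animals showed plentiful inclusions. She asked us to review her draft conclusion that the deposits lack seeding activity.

Brain-derived seeds can give no signal at all in a reporter of exactly their own sequence. Her blank wells therefore do not establish that the deposits are inactive, and the stained sections suggest that the cell line is unsuitable. The fibril control cannot settle the matter, because passage through an animal can change which reporters a seed will convert.

One possible reason is that the aggregates grow more slowly than daily cell division dilutes them. The long wait for motor signs fits that idea, although a low titer would also delay disease, and the mechanism remains unproven.

We recommend repeating the plate with full-length E46K,A53T α-synuclein–YFP, which keeps the matching mutation and adds one that accelerates aggregation. She should run her original line beside it, giving both the inclusion-rich extracts and extracts from control-inoculated mice. Replicate wells are worthwhile because the response can vary widely. On day four, she should divide total aggregate fluorescence by cell number and judge each line against its own controls. The conclusion should wait for that result.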